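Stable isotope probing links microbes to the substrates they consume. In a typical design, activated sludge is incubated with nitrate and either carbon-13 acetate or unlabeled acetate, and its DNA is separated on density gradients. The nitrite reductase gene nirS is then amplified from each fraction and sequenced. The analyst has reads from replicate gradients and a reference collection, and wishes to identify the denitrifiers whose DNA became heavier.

Identify these sequences against a taxonomy that includes the nirS clade at every rank. Horizontal transfer has placed similar copies in unrelated hosts and dissimilar copies within single taxa. Host names alone therefore disperse bootstrap votes, and a clearly labeled OTU may be classified merely as Bacteria.

First, sort individual reference copies into published or well-supported clades on a protein tree, recording doubtful ones as unassigned. Include environmental members and pad their absent ranks. Second, rewrite each lineage as `CladeB_Bacteria;CladeB_Phylum;`, continuing through genus, which allows support to gather at the clade. Third, cluster with OptiClust, initially at 97%. Greedy clustering can combine acetate users with inactive relatives and weaken the apparent density shift. Fourth, classify the representatives from a starting cutoff of 50, and describe each shifted OTU by its clade and lowest supported rank.

This approach has had little validation and offers little where gene and host histories match. Test it on references excluded from training, and confirm shifted OTUs by tree placement.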